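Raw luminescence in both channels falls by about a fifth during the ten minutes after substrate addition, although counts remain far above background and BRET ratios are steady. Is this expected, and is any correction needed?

Yes, this is expected, and no correction is needed. Light output falls as the luciferase consumes substrate and the substrate oxidizes in the medium. Both channels fall proportionally, so the decay cancels in the ratio, as your steady values show.

Carry on, with three routine habits:

1. Read each plate at a consistent time after substrate addition, typically three to five minutes.
2. Collect both channels together or back to back for each well, since reading the whole plate one channel at a time lets decay bias the ratio.
3. Include donor-only wells on the same schedule for your usual baseline subtraction.

If you later run much longer experiments and low counts make the ratios noisy, switch to an extended live-cell substrate suited to your luciferase.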